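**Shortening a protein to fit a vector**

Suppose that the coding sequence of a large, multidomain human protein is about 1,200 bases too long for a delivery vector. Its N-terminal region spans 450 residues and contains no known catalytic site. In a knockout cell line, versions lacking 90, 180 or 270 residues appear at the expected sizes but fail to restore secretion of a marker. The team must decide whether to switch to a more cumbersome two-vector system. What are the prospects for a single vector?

The customary response is to mark the N terminus as untouchable, reasoning that if small cuts destroy function, a larger one must too. That does not follow. Each truncation is a new protein, and an entire nested series can fail through one shared defect. Detection on a blot shows only that the protein accumulates.

In a large viral protein in cultured cells, function can partly return when a deletion is extended. The shorter forms might misfold or expose an inhibitory domain, or the recovery might be peculiar to the one construct on which the evidence rests. For a human protein it is a possibility to check, and the team should not expect it. Any recovery may also be too small to be useful.

The check is cheap compared with changing vectors. Removing all 450 residues saves 1,350 bases, which would be enough.

1. Make that deletion, and perhaps a second with a nearby boundary.
2. Test two independent clones alongside wild type, empty vector and one failed shorter version, with an immunoblot.
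3. Subtract empty-vector secretion from every value, divide by the corrected wild-type value and multiply by 100. Score mislocalized versions too, because they can still function.
4. If no protein accumulates, choose another boundary, since the result says nothing about need.
5. If protein accumulates without activity, examine a second endpoint and test folding or partner binding.

A remainder that reproducibly outperforms empty vector shows that the region is dispensable in this assay, and its percentage should accompany that statement. An apparently folded remainder that accumulates but fails both endpoints supports a requirement.

Decide beforehand how much activity the application needs. Pursue the single vector if the remainder reaches that level, and otherwise shorten another region or move to two vectors.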